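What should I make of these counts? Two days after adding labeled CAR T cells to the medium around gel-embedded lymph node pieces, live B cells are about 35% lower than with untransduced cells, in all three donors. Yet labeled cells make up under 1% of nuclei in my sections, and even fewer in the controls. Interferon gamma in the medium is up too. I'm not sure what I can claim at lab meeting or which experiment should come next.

Your best bet is real CAR-mediated killing, assuming the CAR targets a B cell antigen. Under perfusion, small numbers of CAR T cells can reach tissue embedded in 0.5% agarose and deplete B cells within two days, though whether they cross the gel or enter through gaps is unclear. Under 1% of nuclei can be enough, because lymph node is densely packed, T cells can kill repeatedly, and sections capture only one moment. You may also be undercounting if the cells cluster at the edges or the label fades with division or processing.

At lab meeting, I'd say, "CAR T cells were associated with about 35% fewer live B cells in all three donors, with increased interferon gamma and sparse infiltration." Show the paired values for each donor. You can't yet claim antigen-specific killing inside the tissue. B cells could have migrated out or suffered from cytokines and nutrient depletion, and the interferon could come from CAR T cells meeting B cells outside the pieces.

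First, check that the drop holds as absolute counts per piece or per milligram, and that resident T cells are spared. Then stain your existing sections for PAX5, CD3 and cleaved caspase-3, comparing edge with core. PAX5 matters because CD19 can be internalized or stripped after CAR contact, mimicking cell loss. Dying B cells concentrated near labeled cells would support local killing.

Next, I'd repeat with your CAR, an irrelevant CAR, untransduced cells and no added cells, using matched doses and at least three pieces per donor, condition and time point. Keep the pieces embedded, since removing the gel to boost entry risks lymphocyte washout and poorer viability. Harvest at about 12, 24 and 48 hours, and analyze tissue, gel and medium separately with counting beads, a viability dye and a second B cell marker. Add CD137 or CD69 to see where the CAR T cells are activated.

Selective B cell loss across all three compartments, only with the targeting CAR, would support antigen-specific killing, whereas an unchanged total would point to migration. If the tissue loses B cells far from any CAR T cells, test cell-free conditioned medium on fresh pieces for a soluble effect.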